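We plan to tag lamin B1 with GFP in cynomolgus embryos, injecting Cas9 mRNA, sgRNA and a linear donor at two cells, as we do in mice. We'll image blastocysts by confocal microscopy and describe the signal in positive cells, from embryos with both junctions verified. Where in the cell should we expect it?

You're carrying a schedule across species, which can reduce efficiency because the same stage need not offer the same repair conditions. Indeed, on the limited evidence available, cynomolgus knock-in is best in zygotes, much poorer at two cells and poorest at four, for reasons unknown. A project that depended on yield would call for zygote injection and CasRx knockdown of POLQ.

That penalty, however, concerns how many embryos acquire the tag, and you are asking where a correctly tagged protein goes. Your positives may be few, but the insert encodes the same fusion whenever it arrives. Expect a fluorescent rim around the nucleus in interphase, dispersing during mitosis, and inject and image as planned.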